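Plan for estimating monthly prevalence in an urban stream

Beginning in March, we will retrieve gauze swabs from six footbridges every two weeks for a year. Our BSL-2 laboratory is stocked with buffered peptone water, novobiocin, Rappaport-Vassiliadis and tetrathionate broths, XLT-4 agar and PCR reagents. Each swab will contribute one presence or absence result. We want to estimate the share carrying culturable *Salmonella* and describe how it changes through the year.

Most people would plate the two broths and call a swab negative when both yield nothing. However, both can miss *Salmonella* still culturable in the pre-enrichment, potentially losing a tenth or more of positives, unevenly across seasons.

We will therefore also streak every pre-enrichment directly onto XLT-4 on transfer day, incubate at 37°C, and read at 24 and 48 hours. A confirmed isolate from any route counts as positive, and "not detected" requires all three to be negative. Because the evidence comes from one laboratory, we will compare monthly prevalence with and without the direct plates.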